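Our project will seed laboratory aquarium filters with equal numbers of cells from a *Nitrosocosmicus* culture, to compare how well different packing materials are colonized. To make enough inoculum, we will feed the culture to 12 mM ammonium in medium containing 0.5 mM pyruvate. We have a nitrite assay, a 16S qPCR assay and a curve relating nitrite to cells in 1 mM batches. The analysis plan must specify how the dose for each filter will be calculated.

Doses will be based on cells measured at harvest. In some fed-batch cultures of ammonia-oxidizing archaea, nitrite can keep rising after cell numbers level off, so extrapolating our batch curve could underdose every filter. Whether this culture behaves that way is unknown, and we will check during production.

At each feed and at harvest, we will measure nitrite and 16S copies per mL, dividing the latter by our strain's gene copy number to estimate cells. We will plot cells against nitrite beside the batch curve.

If cells flatten while nitrite rises, we will set up replicate tubes containing ammonium. One set will be untreated, one will have pyruvate raised to 1 mol per 2 mol of total ammonium, and one will receive trace elements plus iron. After following cells and nitrite for several days, we will scale up whichever addition restores growth. Growth in untreated tubes will direct us to the vessel conditions. If none grow, we will try both additions, then fresh medium.

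Each filter's inoculum volume will equal the target cell number divided by the measured harvest density.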